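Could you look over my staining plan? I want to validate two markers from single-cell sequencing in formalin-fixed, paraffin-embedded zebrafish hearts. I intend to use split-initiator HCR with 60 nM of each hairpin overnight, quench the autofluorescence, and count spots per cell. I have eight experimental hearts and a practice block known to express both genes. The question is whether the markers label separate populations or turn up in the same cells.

I would spend the practice block on choosing a hairpin concentration. A night at 60 nM can generate nonspecific signal in paraffin sections, and a few extra spots could make separate populations look double-positive.

Take four adjacent sections and amplify them overnight at 60 nM with probes, 60 nM without, 6 nM with probes and 6 nM without. For 6 nM, use 0.2 µL of each 3 µM stock per 100 µL of amplification buffer. Give a fifth section no hairpins so that you can recognize autofluorescence. Keep quenching and imaging the same throughout.

My first choice is 6 nM. It separates alveolar cell types by their abundant markers in quenched human paraffin lung, and it may serve your fish markers too. I would change my mind if real spots disappeared on dilution while the 60 nM controls were clean, and then I would stay at 60 nM. Poor results at both would send me to 20 nM or a shorter run at 60 nM.

If both markers hold up at 6 nM with little background, use it for all eight hearts.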